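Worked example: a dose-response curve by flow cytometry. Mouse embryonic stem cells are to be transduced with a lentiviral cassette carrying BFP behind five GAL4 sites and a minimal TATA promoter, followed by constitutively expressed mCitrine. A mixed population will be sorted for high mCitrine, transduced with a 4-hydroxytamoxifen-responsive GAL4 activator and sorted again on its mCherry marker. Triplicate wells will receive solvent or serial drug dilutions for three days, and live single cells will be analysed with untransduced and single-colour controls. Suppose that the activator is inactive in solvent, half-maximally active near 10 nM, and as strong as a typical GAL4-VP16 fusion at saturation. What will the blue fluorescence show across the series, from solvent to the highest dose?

The bottom of the curve depends on how much BFP is made without an active activator. A minimal TATA promoter leaks slightly, and some lentiviral copies will land near enhancers. To obscure induction, however, that leak would have to approach the induced output in much of the population. Mouse cells have no GAL4 of their own, while a VP16-strength activator on five sites typically raises expression by roughly tens to hundreds of times. Sorting for high mCitrine may enrich multiple copies, but these raise both basal and induced output, and the mixed population dilutes unusual insertion sites.

Timing could also limit the response. The drug acts within hours, BFP matures in roughly an hour or less, and the stable protein is diluted by division about every 12 to 16 hours. Three days therefore covers about five doublings, enough to approach steady state. Nor should binding exhaust the drug: 1 mL at 10 nM holds about 6 × 10¹² molecules, against roughly 10¹¹ receptors for a million cells with 100,000 each.

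Blue fluorescence should be low in solvent, at or somewhat above untransduced autofluorescence, and then rise sigmoidally with log dose. Most of the rise should fall between about 1 and 100 nM, with a midpoint near 10 nM, or somewhat lower if the promoter saturates before the activator does. It should plateau by a few hundred nanomolar, roughly one to two orders of magnitude above solvent. Individual cells will spread broadly, perhaps with a small nonresponding fraction, but the median will show a clear dose response.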